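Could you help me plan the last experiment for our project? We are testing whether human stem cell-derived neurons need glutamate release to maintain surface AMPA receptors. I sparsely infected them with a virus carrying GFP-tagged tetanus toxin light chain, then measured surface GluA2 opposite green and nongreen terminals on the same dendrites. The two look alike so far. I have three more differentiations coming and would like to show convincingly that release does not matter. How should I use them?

Data like yours can arise because release has little effect, or because both sets of terminals are largely silent. The light chain can cleave VAMP2 at levels too low for visible GFP, so neither a stricter cutoff nor more images will settle it.

Split each new differentiation into sister cultures. Infect them on the same day, equally sparsely, with your current virus or a matched GFP-only virus. Compare synapses at clearly green terminals in both groups, using dendrites of GFP-negative cells. Treat coverslips as units and differentiations as blocks. Compare overall activity too, since separate networks can differ.

Evidence for hidden silencing comes from one culture system, so measure it in yours. Select terminals by bassoon before viewing an uncleaved-VAMP2 stain. Find the VAMP2-negative fraction among nongreen terminals in toxin cultures (q), green terminals there (s), and toxin-free terminals (b). The silenced share of your controls is f ≈ (q − b)/(s − b), leaving about (1 − f) of any true difference. Confirm the block by evoked FM dye loading.

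Until then, call your null inconclusive.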